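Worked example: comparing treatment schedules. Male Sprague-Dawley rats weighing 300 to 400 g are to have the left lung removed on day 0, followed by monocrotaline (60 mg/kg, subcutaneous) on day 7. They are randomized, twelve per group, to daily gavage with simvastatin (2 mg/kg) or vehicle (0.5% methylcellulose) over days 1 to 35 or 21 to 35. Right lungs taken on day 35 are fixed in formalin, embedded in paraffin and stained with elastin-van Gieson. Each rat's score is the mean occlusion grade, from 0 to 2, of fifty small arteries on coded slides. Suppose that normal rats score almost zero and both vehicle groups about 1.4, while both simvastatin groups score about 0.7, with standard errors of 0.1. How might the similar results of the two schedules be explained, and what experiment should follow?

Both schedules halve the score, but their difference has a standard error of about 0.14, so an advantage of up to roughly 0.3 for either remains possible.

One concern is that only early treatment overlaps with hepatic activation of monocrotaline by CYP3A, which also metabolizes simvastatin. Substantial inhibition is unlikely at 2 mg/kg, however, and could not explain the benefit of starting two weeks after the injection.

The more important risk is reading late benefit as reversal. Neointimal lesions take weeks to develop, and much of the occlusion may arise after day 21. If the score then is about 0.3, late treatment merely slowed progression. If it is 0.7, treatment arrested it, and if it is 1.1, lesions regressed. All three histories give the same final slides.

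The likeliest explanation is that simvastatin restrains the later phase of neointimal growth, which both schedules cover, so earlier dosing adds little. The next experiment should randomize injured rats to sacrifice on day 21 or to simvastatin or vehicle until day 35, ideally adding a later-starting cohort with its own baseline. Treated scores below the pretreatment baseline would demonstrate regression, with right ventricular pressure and staining for proliferation and apoptosis indicating its benefit and mechanism.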